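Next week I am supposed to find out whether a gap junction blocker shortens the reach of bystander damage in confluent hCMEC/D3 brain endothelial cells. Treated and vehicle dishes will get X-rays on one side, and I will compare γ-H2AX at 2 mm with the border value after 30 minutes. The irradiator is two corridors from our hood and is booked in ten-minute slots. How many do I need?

One slot would mean walking back with live cells. That movement itself lowers distant counts relative to the border, however much I might expect mixing to spread the response. Even my vehicle dishes would understate the reach I am trying to block. Unirradiated shams would not warn me, since they only show background.

The dishes must therefore sit undisturbed where they are exposed, on a warm stage in CO2-independent medium, until I fix them there. I will book consecutive slots covering settling, exposure, the entire 30 minutes and fixation.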